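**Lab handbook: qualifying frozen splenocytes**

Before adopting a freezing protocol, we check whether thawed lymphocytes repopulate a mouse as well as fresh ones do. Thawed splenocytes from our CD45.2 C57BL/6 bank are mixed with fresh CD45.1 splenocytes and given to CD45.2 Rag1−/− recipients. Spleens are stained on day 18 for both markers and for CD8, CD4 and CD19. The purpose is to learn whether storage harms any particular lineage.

1. **Give a parallel group fresh CD45.2 cells mixed with fresh CD45.1 cells in every run.** This step matters most. Untreated CD45.1 CD8 cells can outnumber their CD45.2 counterparts two- to tenfold in these hosts, which would look just like freezing damage. CD4 and B cells can stay even throughout, so they cannot replace this group.

2. **Match everything except freezing.** Use one competitor suspension and the same host stock, sex, viable dose and harvest day, preferably with littermates of the banked donors. Otherwise the groups may have different baselines.

3. **Stain both inocula for each lineage.** Equal splenocyte numbers do not guarantee equal CD8 numbers, especially after thawing.

4. **Score each lineage in each recipient.** Use L = log2[(CD45.2/CD45.1 recovered)/(CD45.2/CD45.1 injected)]. This corrects for uneven mixing, but background alone can still produce CD8 scores of about −1 to −3.3.

5. **Subtract the fresh group's mean L from the frozen group's mean L.** The difference estimates the freezing effect, provided that freezing and marker effects multiply. Give a confidence interval with run as a block.

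6. **Set group sizes from our own control scatter, and never apply a stored correction.** The bias varies and its cause is unsettled. The evidence is limited to spleens in this host at this time point, so do not assume that changing hosts removes it.

7. **Confirm damage by freezing the CD45.1 cells instead.** Real damage follows the treatment. Fresh and frozen cells sharing a marker can also go into separate hosts, although this may miss damage that shows only under competition.

8. **Count cells and assay division and death before recording poor expansion.** A ratio does not reveal whether either population grew.

9. **If the fresh group was omitted, log a CD8 skew as confounded with congenic background.** Seeing it in every mouse does not help, since the bias also repeats. Log balanced lineages as showing no detectable effect.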